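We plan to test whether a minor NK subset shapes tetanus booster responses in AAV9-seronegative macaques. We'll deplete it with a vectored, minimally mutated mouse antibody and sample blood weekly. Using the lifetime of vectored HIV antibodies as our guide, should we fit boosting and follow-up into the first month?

That deadline was measured on another class of molecule, and transplanted numbers pull predictions toward their origin. Marble-burying norms from ordinary mice, for example, far exceed what mothers with pups do. HIV antibodies are heavily mutated, which probably hastens their rejection, so you're likely to underestimate your window and forfeit the memory responses.

Mouse variable domains needn't cut depletion short. It can last around nine months without immunosuppression, although evidence covers just one antibody in a few SIV-infected animals. Pilot your unmodified domains on long-lived rhesus IgG1-LS, with three miR-142 target sites, giving 3 × 10^12 genome copies/kg of AAV9 intramuscularly. Track serum antibody, anti-drug antibodies and targets for several months, then schedule the booster from the duration you find.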